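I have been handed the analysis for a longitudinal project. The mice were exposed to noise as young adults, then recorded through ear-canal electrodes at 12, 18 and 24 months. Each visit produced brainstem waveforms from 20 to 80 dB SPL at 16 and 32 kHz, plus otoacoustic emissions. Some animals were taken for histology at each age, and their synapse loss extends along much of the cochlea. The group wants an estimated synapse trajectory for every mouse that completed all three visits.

First I will extract wave 1 amplitude at 60 dB SPL from every visit, since the choice of level matters most here. My instinct was to take the top of the series, where failing outer hair cells should interfere least. For loss this widespread, though, 80 dB SPL gives poorer count predictions even among ears with unequal thresholds. Fitting a slope through the whole series would not buy me anything either.

I need to see whether the 24-month traces have readable peaks at 60, pooling replicate averages where they are faint. Electrode placement affects amplitude, so the coefficients must come from our own dissected animals. I will fit count = b0 + b1 × amplitude using their last recordings, matched by frequency, and apply it to each survivor's visits. Adding emissions should change little.

I cannot assume the advantage is established for canal electrodes. I will therefore cross-validate 60, 70 and 80 separately, holding out whole mice, and plot residuals against threshold. The trajectories will be labeled as estimates, because hair cell decline accompanies synapse loss and may contribute to them.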